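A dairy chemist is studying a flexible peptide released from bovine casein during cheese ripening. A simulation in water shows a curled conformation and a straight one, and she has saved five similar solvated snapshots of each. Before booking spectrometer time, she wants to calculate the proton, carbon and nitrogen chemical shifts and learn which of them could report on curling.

Write one snapshot's calculated shift as δ = μ + b + g + w. Here μ is the conformation's true shift, b is systematic error, g reflects small geometric variations, and w reflects the instantaneous water arrangement.

Subtracting the conformations' means removes b wherever it is shared. The random terms remain in each conformation's variance, which is s² = var(g) + var(w) if they are independent. Separation is therefore

S = |mean_A − mean_B| / √[(s_A² + s_B²)/2].

Gaussians of equal width overlap by under 10% when their midpoint lies over 1.645 standard deviations from each mean, so require S > 3.29.

Retaining waters improves b, which already cancels, while adding var(w), which can sink most candidates. Experiments average w away, but five snapshots cannot. She should therefore calculate DFT shifts in continuum solvent only, accepting low amide proton values. Cancellation may fail where curling replaces an amide's hydrogen bond to water with an internal one.

She should score every atom type and run empirical predictors first, as they often separate conformations equally well or better. Findings differ across laboratories, so she should check var(w) by recalculating several residues with waters retained.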